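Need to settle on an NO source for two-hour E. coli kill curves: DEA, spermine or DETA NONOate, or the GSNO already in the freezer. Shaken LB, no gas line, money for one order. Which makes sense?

I'd order spermine NONOate. Its half-life is about 40 minutes at 37°C and pH 7.4, so one addition acts quickly and keeps releasing NO through most of a two-hour curve.

The others suit different jobs:

- DEA NONOate has a half-life of about two minutes, making it best for testing a brief pulse.
- DETA NONOate has a half-life of about 20 hours. It is good for long, steady exposures, but releases only about 7% of its NO in your window, so you often need millimolar amounts.
- GSNO also transfers nitroso groups to thiols, and its NO release depends on metals, light and the medium. It is useful for studying nitrosative stress, but a negative result wouldn't rule out an NO effect.

Make a 50 mM stock in ice-cold 10 mM NaOH on the day, and keep the remaining powder dry at -80°C. You can check the stock at 252 nm, where a 100 µM dilution in NaOH should read roughly 0.8. A 5 mL culture at 0.5 mM takes about 0.66 mg, so size your order for the pilot, controls and three replicates, with some spare.

Start with donor alone at 0.1, 0.25, 0.5 and 1 mM on cells at an OD600 of about 0.1. If you're testing antibiotic protection, choose the lowest dose that pauses growth without reducing viable counts, add it 10 minutes before the drug, and plate at 0, 30, 60, 90 and 120 minutes. Include NaOH vehicle, donor-only, drug-only and drug plus spent donor, since spermine itself can alter susceptibility. Prepare spent donor by leaving it overnight at 37°C in pH 7.4 buffer.

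If the drug is a β-lactam, pilot the same donor dose in minimal salts with 0.4% glucose too. LB can hide protection from imipenem and perhaps related drugs, probably because E. coli retains enough proton motive force under NO for killing to continue. Before accepting a negative result, run a nonlethal dose of CCCP (about 50 µM) as a positive control and check depolarisation with DiSC3(5), if you can borrow them.

Keep fill volume, shaking and starting density fixed, because oxygen and cells both consume NO. Buffering the LB with 50 mM MOPS at pH 7.4 keeps release consistent. If growth resumes too early, lower the inoculum or add a second dose at 45 to 60 minutes.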